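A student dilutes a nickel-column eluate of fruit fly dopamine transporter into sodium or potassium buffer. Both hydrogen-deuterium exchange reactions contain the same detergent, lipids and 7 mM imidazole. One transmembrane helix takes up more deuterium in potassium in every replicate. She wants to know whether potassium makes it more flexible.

Remove the imidazole, or test it in both salts, before crediting potassium.

**Why might equal amounts fail to cancel?** An additive can affect just one state. Imidazole can raise serotonin transporter exchange in potassium while leaving sodium nearly unchanged. Other proteins need their own check.

**What should she measure?** She should dialyze into each salt, then measure uptake with and without imidazole restored to its original levels, at matched pH.

**Which result supports her idea?** The potassium increase must persist without imidazole and exceed replicate error.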